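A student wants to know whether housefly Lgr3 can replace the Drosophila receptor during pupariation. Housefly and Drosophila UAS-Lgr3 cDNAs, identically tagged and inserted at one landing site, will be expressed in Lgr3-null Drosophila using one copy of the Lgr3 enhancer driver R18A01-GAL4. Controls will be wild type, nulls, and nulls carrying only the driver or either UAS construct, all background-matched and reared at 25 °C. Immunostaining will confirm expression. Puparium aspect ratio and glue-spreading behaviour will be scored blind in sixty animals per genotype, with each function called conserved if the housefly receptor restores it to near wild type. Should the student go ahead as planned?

With one landing site, one tag and one driver dose, the two receptors should be transcribed comparably, and immunostaining will expose a gross difference in protein. R18A01 may cover only some of the cells that normally use Lgr3, but the Drosophila cDNA tests whether those suffice. Leaky expression is covered by the UAS-only nulls, and background and temperature are matched.

I am less sure that an animal carrying the driver can be equated with one lacking it. The benchmark is wild type, yet every rescued animal carries an insertion that makes GAL4, from an extra copy of an Lgr3 enhancer, in the very neurons under study. The insertion or GAL4 itself could disturb those neurons, and background matching would not remove that effect. Nor need the two readouts suffer equally. Puparium shape reflects contraction and cuticle hardening, whereas glue spreading is a brief, coordinated motor sequence that could fail in an animal of normal shape.

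Would the driver-only null reveal this? It would show unexpected rescue, but if nulls already fail to spread glue, a second cause of failure is invisible there. No listed genotype has the driver alongside working endogenous Lgr3. If the driver interferes, both receptors might restore shape while neither restores behaviour. The failed Drosophila rescue would warn the student against claiming divergence, but only after sixty animals per genotype had been scored, with half the question left unanswerable.

This is only a risk, but testing it takes one cross with stocks already required, and the result determines which driver to build into all the null lines.

Before building them, I would have the student film about twenty larvae carrying one copy of R18A01-GAL4 in an otherwise wild-type background, beside matched wild type, and score both traits. If both are normal, the experiment should go ahead as planned. If either is impaired, that trait should be tested with a different Lgr3 driver that leaves it intact.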